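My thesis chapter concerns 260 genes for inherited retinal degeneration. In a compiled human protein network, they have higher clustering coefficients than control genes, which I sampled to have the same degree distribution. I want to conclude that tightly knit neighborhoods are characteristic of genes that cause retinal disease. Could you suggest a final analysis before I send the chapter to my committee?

Equal degree does not give your controls equal functions. Many retinal disease genes work in ciliary or splicing complexes, whose members can be tightly clustered whether or not they cause disease.

Label network genes with several dozen broad Gene Ontology process terms, including inherited ancestor terms but excluding electronic and physical-interaction evidence. Set aside unannotated genes, and bar retinal and related disease genes from the controls.

Start from a random set the size of your annotated list and calculate Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ count disease and control genes with term t. Filling each term's quota separately would overfill others, so try random one-for-one exchanges with the pool and retain those that lower the sum. Continue until it reaches zero or levels off, allowing 100,000 attempts. Generate 1,000 sets from fresh starts, and check that they fit well without being nearly identical.

Show your clustering quartiles against these and unmatched sets, then repeat with finer terms. The gap may shrink, persist or reverse. Only a persisting excess supports clustering beyond the annotated functions.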